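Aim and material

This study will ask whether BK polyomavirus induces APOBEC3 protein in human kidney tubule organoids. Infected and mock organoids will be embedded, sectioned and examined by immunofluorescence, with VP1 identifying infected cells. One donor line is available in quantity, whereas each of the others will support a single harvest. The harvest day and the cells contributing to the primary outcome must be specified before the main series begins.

The customary choice would be to harvest once VP1 is widespread and measure VP1-positive cells. In ureter organ cultures, that misses most of the response. APOBEC3 is nearly undetectable at day 14 despite abundant viral protein, but widespread by day 21, predominantly in antigen-negative neighbours of extruding cells, possibly through short-range interferon release after damage. Ureter is therefore fixed at about day 21. Kidney organoids need not behave alike, so their harvest day will be determined directly.

Infected and mock organoids from the plentiful line will be fixed weekly, through day 21 and onward if necessary, until cell damage is evident. Sections will be co-labelled for VP1 and APOBEC3 alongside a positive control. We will score VP1-positive cells, adjacent VP1-negative cells and distant cells separately against mock of the same age. A negative conclusion will require examination of the cells surrounding damaged foci.

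The main series will use the day with the clearest excess over mock at which infected cells remain plentiful, and its primary outcome will include both infected cells and their neighbours.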